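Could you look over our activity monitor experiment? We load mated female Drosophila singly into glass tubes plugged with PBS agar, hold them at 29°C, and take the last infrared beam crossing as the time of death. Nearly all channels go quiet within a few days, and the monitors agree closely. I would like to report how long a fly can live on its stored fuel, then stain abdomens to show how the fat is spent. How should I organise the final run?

Change the plug first. Flies on PBS can die before their fuel supply requires it, so your figure may be days too short. Monitors loaded with the same medium will all share that bias. The mineral base of the chemically defined holidic diet supports longer survival, at best about ten days at 29°C.

1. For one litre, autoclave 20 g agar in about 850 mL purified water. At about 60°C, add 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.
2. From separate stocks, add 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Bring to volume, adding no other nutrients. These amounts are from memory, so check the published formula.
3. Spread four plug types across every monitor: this medium, PBS agar, water agar, and this medium without acetic acid, ideally at matched pH. The last controls for the acid's roughly 10 kcal/L, which should matter little.
4. Maintain 65% humidity, supply fresh tubes at least every second day, and watch for drying. Confirm deaths by eye twice daily.
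5. Use a pilot curve to load enough spare tubes for dissections through day seven or later. Expect oenocytes to gain lipid for about three days while the fat body loses it. Oenocyte droplets then decline, and small droplets appear in neighbouring fat body after about day five. Your present run ends too early to show this.
6. Assay triglyceride and glycogen near death before calling the stores exhausted.

If survival differs among the calorie-free plugs, the shorter time cannot reflect reserves alone. Report it by medium, strain, sex and temperature. The evidence is limited and the cause of the benefit is unresolved, so your old times cannot be rescaled. They remain useful for matched comparisons.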